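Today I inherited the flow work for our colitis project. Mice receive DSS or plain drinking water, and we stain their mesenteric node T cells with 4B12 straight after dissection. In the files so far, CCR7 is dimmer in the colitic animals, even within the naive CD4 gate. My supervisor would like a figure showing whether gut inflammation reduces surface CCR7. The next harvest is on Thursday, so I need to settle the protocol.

What catches my eye is 4B12 being used on cells fresh from inflamed and resting nodes. Those tissues may contain different amounts of CCL19, which can interfere with this clone when bound to CCR7. The dim cells might have a full complement of occupied receptors. Repeating the direct stain would repeat the ambiguity, so I need each mouse measured with and without ligand stripping.

Support for this effect is narrow, and other labs' experience varies. Tomorrow I will put CCL19 on control cells on ice and see whether they dim. I will then try acid exposures from about 15 to 60 seconds. I want the shortest that brings the signal back while leaving viability, lineage markers and unloaded cells' CCR7 intact.

On Thursday everything stays cold. A warm rest would allow both ligand release and recycling, and I could not tell which had raised the signal. I will halve every suspension, including the water controls. One half gets ice-cold 0.2 M acetic acid with 0.5 M NaCl for the chosen time, and the other gets a mock wash. I will immediately add excess cold buffered medium, wash twice, and stain everything identically with a viability dye, on ice if it is bright enough. Each half needs its own fluorescence-minus-one control.

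For matched subsets, I will plot both background-subtracted medians, S, and use 1 − S(mock)/S(acid) as a rough masked fraction per mouse. The key test is whether washing changes the group difference.

If colitic cells climb to the washed control level, I will write "reduced staining consistent with receptor occupancy" and measure node CCL19. If controls sink instead, I will suspect my acid treatment. Any remaining gap sends me to permeabilized staining and mRNA, since internalization or lower synthesis could coexist with masking. Claims about retention will have to wait for node and colon counts.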